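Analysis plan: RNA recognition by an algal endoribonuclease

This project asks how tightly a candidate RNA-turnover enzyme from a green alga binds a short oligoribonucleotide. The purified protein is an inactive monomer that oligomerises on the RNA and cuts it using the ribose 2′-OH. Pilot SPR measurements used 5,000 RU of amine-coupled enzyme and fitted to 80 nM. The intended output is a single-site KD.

The pilot value will be treated as provisional because adjacent monomers may form active complexes on the chip. With fast fragment release, KD,app ≈ (koff + f × kcat)/kon, where f is the share of bound RNA in those complexes. Tight binding can thus appear over an order of magnitude weaker, even though assembly might be expected to trap RNA.

Surface density will be the main experimental variable. Six surfaces will be coupled from a twofold enzyme series starting at 1 µM. Each will receive native RNA and a fully 2′-fluoro version shown by HPLC to resist the enzyme. Constants from 1:1 fits will be plotted against immobilised RU.

A native KD that declines towards sparse surfaces, beside an unchanging analogue KD, will indicate turnover. We will report the native plateau and its agreement with the analogue. Should sensitivity fail first, we will give an upper bound and offer the analogue as a surrogate whose modification may affect recognition. Density dependence of the analogue will prompt checks for avidity and mass transport.

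This reasoning derives from one thermophilic nuclease, so these controls will decide whether it applies here.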